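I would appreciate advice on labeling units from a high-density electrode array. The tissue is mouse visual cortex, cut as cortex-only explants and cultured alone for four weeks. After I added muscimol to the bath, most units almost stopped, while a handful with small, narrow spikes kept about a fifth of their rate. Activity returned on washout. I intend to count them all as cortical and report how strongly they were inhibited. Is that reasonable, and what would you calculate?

Yes, that is reasonable. Suppression becomes a misleading guide to identity when the tissue contains active thalamic axons, as it does in an intact animal. Those axons can lose around 80% of their firing under cortical muscimol and get counted as local cells. There you would look for continued spiking beside silent neighbors and a slow, widespread second peak. You would also check by silencing the thalamus, especially as labs have not all seen the same thing.

Your explants have grown for four weeks without a thalamus. Any thalamic fibers cut at dissection have long since degenerated, so the units are cortical however much firing they retain.

Apply your normal sorting quality criteria and check that waveforms stay stable through baseline, drug and washout. For each unit, calculate percent inhibition as 100 × (1 − drug rate / baseline rate). Summarize by explant, and show the washout to distinguish inhibition from rundown. Keep the handful of persistent units in the analysis as less completely inhibited cortical units.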